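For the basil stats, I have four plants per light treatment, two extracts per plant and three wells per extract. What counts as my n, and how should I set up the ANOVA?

Your n is four plants per treatment. Extracts and wells are technical replicates.

- Average the three wells, then the two extracts, giving one value per plant.
- Run a one-way ANOVA with light treatment as the factor. With k treatments, you should see 3k residual degrees of freedom.
- Check the residuals, and log transform if spread rises with the mean.
- Follow with Tukey for all pairs, or Dunnett against a control. Plot the individual plants.

A mixed model with extracts nested within plants gives the same test for balanced data, but helps if readings are missing.

If each treatment had just one lamp or chamber, light is confounded with that setup, so state this as a limitation or repeat with the treatments swapped, using run as a block.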